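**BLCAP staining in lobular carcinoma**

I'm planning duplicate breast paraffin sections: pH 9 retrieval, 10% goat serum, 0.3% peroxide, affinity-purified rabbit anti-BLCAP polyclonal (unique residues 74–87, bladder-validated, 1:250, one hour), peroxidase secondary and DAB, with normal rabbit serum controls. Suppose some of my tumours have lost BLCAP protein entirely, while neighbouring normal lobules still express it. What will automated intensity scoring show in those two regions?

The antibody was validated in bladder, so could it recognise something else in breast? To hide a true loss, another protein would have to mimic the epitope, be accessible after retrieval and be abundant in the tumour cells. Residues 74–87 are a short, unique sequence at BLCAP's C-terminus, and affinity purification removes most unrelated antibodies. The target is the same in both organs, and nothing here suggests a breast protein that would stain strongly enough to replace its signal.

Automated scoring should therefore show negative or near-background intensity in tumours that have lost BLCAP, close to the normal rabbit serum control, and clearly higher DAB intensity in the neighbouring lobular epithelium. Tumour values will rarely be exactly zero, because the software registers faint background colour. The duplicate sections should show the same contrast, and the stained lobules provide an internal positive control, confirming that retrieval and detection worked on the very slide where the tumour is negative.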